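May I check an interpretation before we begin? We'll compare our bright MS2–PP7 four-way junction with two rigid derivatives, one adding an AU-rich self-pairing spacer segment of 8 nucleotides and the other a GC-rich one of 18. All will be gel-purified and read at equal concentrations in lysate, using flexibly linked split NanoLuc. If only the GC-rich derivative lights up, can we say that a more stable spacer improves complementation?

Your derivatives differ in how much helix separates the binding sites, as well as in composition. Two sites on a helix move in and out of alignment as it lengthens, so even perfectly folded structures can differ enormously in whether their cargoes meet.

With each insert providing both strands, yours add about four and nine base pairs. The first turns a hairpin some 130 degrees from its bright position. The second carries it nearly 300 degrees, most of the way home. That predicts your proposed result with no contribution from stability, and you could end up crediting GC content for an effect of length.

In this scaffold, an addition of about 8 nucleotides wipes out luminescence, and one of about 18 restores a portion. The explanation is probably a half versus a full turn: flexible linkers fail to make up for the wrong orientation, while added distance in the right one is partly tolerated.

Make both AU-rich and GC-rich inserts at each length, fold the complete tags to confirm equal pair counts, and check dark ones for misfolding. Add a series of similar composition spanning at least 20 added nucleotides to locate the trough and recovery. Attribute a benefit to composition only if the GC-rich tag wins at the same length, preferably near +18, where there should be light to compare.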